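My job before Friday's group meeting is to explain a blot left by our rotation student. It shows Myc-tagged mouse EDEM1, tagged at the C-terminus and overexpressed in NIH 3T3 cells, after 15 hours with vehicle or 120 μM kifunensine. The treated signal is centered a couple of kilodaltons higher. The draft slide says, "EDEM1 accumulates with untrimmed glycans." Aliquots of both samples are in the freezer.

I cannot support that caption from the size alone. Extra mannose on five glycans could add 0.8–3.2 kDa, but EDEM1 also has a membrane-anchored form that still carries its slowly cleaved signal sequence, worth roughly 2–4 kDa. After long kifunensine treatments, EDEM1 can lag behind its control even once the N-glycans are off. The evidence for that is narrow, so I should test our own samples.

I will denature the aliquots and run four lanes in this order: undigested vehicle, PNGase F-digested vehicle, digested kifunensine and undigested kifunensine. Once I have confirmed full digestion, the middle pair tells me the most. If those bands are level, the caption stands. If they are offset, something besides N-glycans contributes, and the outer gap minus the inner gap approximates the sugar's share.

Delayed cleavage would then be my hypothesis, though another modification is possible. I would propose carbonate extraction, a Triton X-100 check for aggregates and N-terminal mass spectrometry.

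Meanwhile, the slide will read, "EDEM1 migrates more slowly, possibly through altered glycan or polypeptide processing."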